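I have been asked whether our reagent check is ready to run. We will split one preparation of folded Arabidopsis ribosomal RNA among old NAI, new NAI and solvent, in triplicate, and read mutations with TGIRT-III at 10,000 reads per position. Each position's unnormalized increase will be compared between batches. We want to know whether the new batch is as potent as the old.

Sequencing errors come to mind first, but the solvent control accounts for that background. More interesting is that the readout spans four kinds of base. If a method detects some kinds poorly, their low readings can pass for real differences. With NAI and TGIRT-III, adenine can give the smallest increase despite its strength in other SHAPE protocols, perhaps through inefficient conversion of adducts into mutations. Open adenines can then look paired.

That mistake requires inferring structure from signal height, however, and I am comparing each position with itself, using the same RNA and enzyme. Any adenine handicap applies to both batches and cannot favour either.

I will expect modest adenine signals, read no pairing into them, and run the plan as written: subtract the control, plot new against old, and look for a slope near one.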